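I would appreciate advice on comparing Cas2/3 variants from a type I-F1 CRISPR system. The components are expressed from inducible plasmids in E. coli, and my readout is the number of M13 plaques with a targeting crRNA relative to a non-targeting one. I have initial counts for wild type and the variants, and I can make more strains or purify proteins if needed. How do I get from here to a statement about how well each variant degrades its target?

Begin by leaving out Cas2/3 and seeing whether the cells are still protected. Express the targeting crRNA in four backgrounds: no Cas proteins, Cas2/3 only, Cascade only, and the whole system. Binding by I-F1 Cascade can account for the entire drop in M13 plaques, making an inactive variant resemble wild type. Your non-targeting control loses both binding and cutting, so it cannot separate them.

If Cascade is sufficient, infer nothing about the variants from plaques. Weaker Cas2/3 induction will not rescue the assay. If protection is lost without Cas2/3, plaques do report its function. The evidence covers one system and the blocking mechanism is unknown, so repeat this check whenever the system, target or expression level changes.

Next, measure plasmid interference.

1. Put the PAM and a perfect match to your full-length spacer on a multicopy plasmid. Mismatches at the PAM-distal end can allow binding without cleavage.

2. Transform this plasmid and a non-target plasmid into separate aliquots of every strain, including wild type, Cascade only and ideally a nuclease-dead variant.

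3. Plate a dilution series with inducer, selecting for all plasmids. Do this independently at least three times.

4. Calculate interference as non-target colonies per microgram divided by target colonies per microgram.

5. Read each variant against both wild type and Cascade only, after checking that those controls are separated well beyond the scatter. Expect substantial interference from Cascade itself. A variant at that level has shown no activity, even if its ratio is well above one.

Finally, observe degradation directly. Combine 30 nM purified Cascade, 5 nM target plasmid and up to 1 µM Cas2/3 for an hour at 37 °C. Active enzyme should nick the target without ATP and degrade it given 2 mM ATP and a regenerating system, while non-target DNA survives. Include cobalt, manganese and nickel in a metal screen, because magnesium may drive only the ATPase.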